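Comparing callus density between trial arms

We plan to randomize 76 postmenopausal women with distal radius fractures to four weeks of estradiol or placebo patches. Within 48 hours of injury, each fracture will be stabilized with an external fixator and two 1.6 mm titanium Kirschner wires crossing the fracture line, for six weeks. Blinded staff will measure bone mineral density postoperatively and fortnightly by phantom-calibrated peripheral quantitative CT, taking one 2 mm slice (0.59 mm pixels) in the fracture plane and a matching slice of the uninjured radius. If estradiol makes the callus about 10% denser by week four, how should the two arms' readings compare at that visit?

The wires cross the fracture and stay for six weeks, so every fracture-plane scan through week four will contain titanium. It attenuates X-rays far more strongly than callus, producing very bright pixels, blurred margins and bright and dark streaks across the surrounding bone. Each wire is only about three pixels wide, but masking those pixels leaves the streaks, and phantom calibration does not correct them.

Both arms have wires, so randomization should balance the artifact on average. However, added signal from metal dilutes a percentage difference, while variation in wire placement and wrist position adds errors that could rival a 10% change in lightly mineralized callus. Subtracting the postoperative scan helps only where the streaks reproduce, and the uninjured radius has none to subtract.

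The week-four readings therefore cannot be relied on to show the 10% advantage. Estradiol may read somewhat higher, or the arms may be indistinguishable despite a real effect. Measure callus after wire removal, or use fixation that keeps metal out of the scanned plane.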